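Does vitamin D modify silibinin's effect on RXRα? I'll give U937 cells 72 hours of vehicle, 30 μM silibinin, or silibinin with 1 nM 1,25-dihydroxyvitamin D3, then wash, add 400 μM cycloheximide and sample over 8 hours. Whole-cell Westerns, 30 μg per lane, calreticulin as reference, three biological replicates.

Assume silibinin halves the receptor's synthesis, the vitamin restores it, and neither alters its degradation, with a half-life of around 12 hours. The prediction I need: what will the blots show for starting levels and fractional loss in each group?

The silibinin group will start at about half the vehicle level, and the combination group will start at about the vehicle level. All three will then lose the same fraction of their RXRα, roughly 37% over 8 hours.

Steady-state abundance is the synthesis rate divided by the rate constant for loss, so halving synthesis halves the level. The 72-hour treatment spans six half-lives, enough to come within about 2% of that new steady state. Restoring synthesis with the vitamin restores the level.

Once cycloheximide stops translation, only degradation matters. A 12-hour half-life leaves about 89% at 2 hours, 79% at 4 hours and 63% at 8 hours. Relative to vehicle at time zero, the vehicle and combination bands will fall from 1.0 to about 0.63, and the silibinin band from 0.5 to about 0.32. Calreticulin is long-lived and should stay nearly constant.

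Could death in 400 μM cycloheximide masquerade as turnover? This is about 110 μg/mL, near the top of the usual range for short chases, and some U937 cells may enter apoptosis by the later samples. However, it cannot affect the starting levels, all groups receive the same exposure, and loading equal protein with a calreticulin reference corrects for simple cell loss. Dying cells would have to contribute much of the lysate and lose RXRα preferentially to shift the curves far. Over 8 hours, a slight shared steepening is more plausible, and that would leave the comparison intact.

Normalized to their own starting values, the three curves should overlap within blot noise. The vitamin's effect will be visible as a restored starting band, with no change in the rate of fractional loss.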